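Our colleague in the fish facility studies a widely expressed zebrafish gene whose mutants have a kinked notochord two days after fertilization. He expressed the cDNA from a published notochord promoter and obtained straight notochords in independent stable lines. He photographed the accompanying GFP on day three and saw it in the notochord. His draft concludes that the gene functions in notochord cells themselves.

The main gap is the date of the photograph. The notochord develops largely during the first two days, and a promoter that looks restricted on day three could have been active earlier in adjacent somites. Every line uses that promoter, so every line could be rescued from the same unintended source.

This concern is familiar from C. elegans. Reporters for pgp-12 and glt-3, both described as excretory cell-specific, are also expressed in other embryonic tissues. Rescue of hatchling canals with pgp-12 therefore agrees with autonomy without proving it. Confirmation comes from a cleaner driver, such as T28H11.8, or from cell-specific depletion. The worm evidence is qualitative, includes no demonstrated false rescue, and cannot tell us how this fish promoter behaves.

He should find out as follows.

1. Define the period of gene action, including the stages before kinks appear.
2. Image entire embryos from the rescuing lines throughout that period. This will do the most to strengthen or weaken his claim.
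3. If other tissues express GFP, choose candidates from expression databases and screen their reporters.
4. Check the replacement's onset by imaging and single-cell RNA data, then repeat the rescue. A late driver makes failure ambiguous.
5. Test necessity by degrading the endogenously tagged protein with a system validated in fish and controlled by that driver. Confirm loss in the notochord and persistence beside it. A stronger defect over a null allele suggests incomplete depletion.
6. Require normal development in driver-only and tag-only, no-driver fish, since a tag can cause loss by itself. In worms, endogenous ZIF-1 clears ZF1-tagged proteins from early somatic cells, which is why that control is essential and why zif-1(gk117) is used for proteins needed early.

Mosaic analysis by transplantation would also address the question. For now, the draft should describe the rescue as consistent with notochord action while allowing a contribution from other tissues.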